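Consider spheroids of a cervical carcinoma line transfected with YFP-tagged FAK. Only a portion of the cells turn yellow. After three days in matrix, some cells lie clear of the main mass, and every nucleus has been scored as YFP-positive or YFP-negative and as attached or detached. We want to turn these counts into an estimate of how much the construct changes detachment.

Begin with what determines a cell's chance of leaving. Let b₊ and b₋ be the detached fractions of positive and negative cells when the plasmid carries only YFP. They may differ, since plasmid uptake need not be random.

Now add FAK. Positive cells change by an amount a, which includes any influence from surrounding cells. Negative cells share their junctions, matrix and medium, so we must allow them a change n. The observed fractions are

D₊ = b₊ + a and D₋ = b₋ + n.

The tempting comparison within a spheroid therefore gives

D₊ − D₋ = (b₊ − b₋) + (a − n).

Even with equal baselines, this measures a − n. Whenever n > a > 0, it is negative although both groups detach more. The conclusion is reversed. Correcting for the baseline gap still leaves a − n, so the internal comparison works only if n is shown to be negligible.

Separating a from n requires measuring the baselines where the construct is absent, which dictates the procedure.

1. Grow YFP-only spheroids separately, with the same size and positive fraction f.
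2. In both cultures, divide detached cells by counted cells for positives, negatives and everyone together.
3. Compute the overall effect, D(all, FAK) − D(all, YFP). Because D(all) = fD₊ + (1 − f)D₋, this equals fa + (1 − f)n. It answers the original question and is reported first.
4. Compute n = D₋ − b₋ and a = D₊ − b₊ to show where the change lies. These remain defined when the baselines are zero.
5. Repeat for each independent transfection, and estimate uncertainty from the variation among them.

The algebra cannot say why n differs from zero. Cells that lost the plasmid also score as negative, and the evidence that FAK acts on neighbors has not ruled that out. To check, measure n in separately labeled, never-transfected cells mixed with each set of transfectants.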